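When a rule demands something that only most true cases possess, its mistakes fall on one group. In male-sterile maize, requiring a candidate fertility mutation in every fertile descendant can eliminate the correct gene, since some plants owe their fertility to new mutations. Those exceptions need testing separately.

Likewise, screening engineered cells for extra CRY1, a protein that represses its own production, can discard functioning clones. Their total protein may fall, possibly through feedback, although its targets are more strongly repressed.

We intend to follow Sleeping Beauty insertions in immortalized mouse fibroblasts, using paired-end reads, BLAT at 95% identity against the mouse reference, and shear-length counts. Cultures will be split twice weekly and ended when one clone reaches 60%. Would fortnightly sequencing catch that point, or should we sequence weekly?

Identity is this plan's compulsory trait, and a clone with an unusual flank would fail it at every sampling. Weekly sequencing could then miss the endpoint just as surely. With integrated vectors, this cutoff can erase a dominant site, probably through divergence from the reference. Shear counts also understate large clones despite correction, which would delay stopping. Suspect both here.

Settle the measurement before the calendar. Align with BWA-MEM, replacing the cutoff with mapping quality, three exact junction bases and 60 aligned bases. Count unique molecular identifiers in the linker. Check several known clones for dropout, and confirm that mixtures at 50% and 75% fall on the correct sides of your endpoint. Then choose the interval.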